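A reagent applied from outside reports only on the material it reaches. Anything sheltered by a membrane or dense matrix is therefore liable to be underestimated.

Consider a transporter protein whose binding is blocked by chemically modifying a site that faces the cell's interior. Even abundant reagent can give only partial inhibition, because too little crosses the membrane. With enough detergent to open the membrane, inhibition becomes complete.

Similarly, mapping chromosome contacts in fixed tissue requires an enzyme to cut the DNA in place. Sections made thick for easy handling digest poorly with MboI, possibly because it diffuses slowly through crosslinked tissue. Sections of about 10 µm digest well. In both cases, sparing the specimen weakens the reaction.

Worked case

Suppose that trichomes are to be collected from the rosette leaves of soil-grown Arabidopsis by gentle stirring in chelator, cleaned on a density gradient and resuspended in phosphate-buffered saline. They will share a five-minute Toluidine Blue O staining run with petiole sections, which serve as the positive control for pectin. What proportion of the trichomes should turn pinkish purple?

The control has been sliced open, whereas the trichomes have been handled as little as possible, and a time sufficient for exposed material may be too short for enclosed material. The dye corresponds to the modifying reagent or enzyme, and the undamaged wall probably corresponds to the membrane or thick tissue. Expect only a minority to stain clearly. Beside well-coloured sections, they will falsely suggest that the chelator has stripped their pectin.

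Unlike the earlier cases, this one calls for neither detergent nor cutting. Vortexed Arabidopsis trichomes mostly stain in five minutes, and stirred ones reach the same colour given an hour. Mix 20 µL of suspension with 20 µL of 0.02% dye and incubate for at least an hour in the dark. Check with a two-hour aliquot that the positive fraction has levelled off before treating any remaining paleness as possible pectin loss.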